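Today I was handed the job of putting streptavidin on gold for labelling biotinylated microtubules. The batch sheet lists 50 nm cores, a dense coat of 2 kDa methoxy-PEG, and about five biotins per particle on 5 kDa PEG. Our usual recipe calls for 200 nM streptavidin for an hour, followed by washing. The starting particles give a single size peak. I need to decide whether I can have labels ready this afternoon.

Is there any reason to doubt that an hour will do? I know that excess streptavidin can leave particles empty when a few biotins sit on chains of the same length as a dense surrounding brush. The neighbours cover the ends, and association can slow to around 10²–10³ M⁻¹s⁻¹. With that construction I would shorten the background or move to micromolar protein.

This sheet, though, puts 5 kDa tethers in a 2 kDa coat. That gap is much larger than the ordinary spread in chain length, so these biotins already reach beyond their neighbours. The cause of the severe slowdown is absent, and I have no reason to recoat or use extra protein.

I will follow the recipe as written. I will add the gold slowly to stirred streptavidin, ending at 200 nM protein, so that particles meet free protein before they can bridge. After an hour I will wash thoroughly, because leftover streptavidin would occupy the microtubules' biotins. Then I will do the routine aggregation check and label this afternoon.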